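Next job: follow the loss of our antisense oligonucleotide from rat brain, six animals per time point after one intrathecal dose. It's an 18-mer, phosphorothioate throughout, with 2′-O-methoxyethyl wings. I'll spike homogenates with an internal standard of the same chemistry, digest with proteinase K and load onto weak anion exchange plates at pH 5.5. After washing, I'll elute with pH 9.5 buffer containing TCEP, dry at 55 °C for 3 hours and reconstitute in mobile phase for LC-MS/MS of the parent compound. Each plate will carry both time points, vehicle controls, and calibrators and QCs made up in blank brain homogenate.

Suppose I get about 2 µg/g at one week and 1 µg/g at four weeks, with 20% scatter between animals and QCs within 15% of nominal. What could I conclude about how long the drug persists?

The assay reads the ratio of parent oligonucleotide to internal standard against calibrators taken through the same extraction. Proteinase K frees the drug from protein, the sorbent holds its charged backbone at pH 5.5, and the alkaline buffer neutralises the sorbent to release it. Any loss after spiking largely cancels if it is shared by the standard or the calibrators.

Could three hours of warm drying from pH 9.5 matter? Some sulfur could be exchanged for oxygen, moving the parent 16 Da out of its mass channel. However, this chemistry has no 2′-hydroxyl to promote alkaline cleavage, TCEP limits oxidation, and the internal standard has the same backbone. To create a twofold decline, drying would have to remove drug selectively from the four-week samples, which sit on the same plates as the one-week samples. With QCs within 15% of nominal, there is no reason to change that step.

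The fall from 2 to 1 µg/g is therefore real. With six animals and 20% scatter, each mean has a standard error of about 8%, and their ratio about 12%. The four-week level is 50% of the one-week level, with a rough 95% interval of 39–65%.

One halving in 21 days gives an apparent brain half-life of about three weeks, with a plausible range of roughly two to five weeks. The corresponding rate constant is about 0.033 per day. This describes intact parent drug between weeks one and four, and is reasonable for a phosphorothioate with methoxyethyl wings.

If the same first-order decline continues, I would expect about 0.5 µg/g at seven weeks and 0.25 µg/g at ten, though those figures are extrapolations from two time points. I can report that the drug persists in brain for at least a month after one dose, with half of the one-week concentration still present at week four.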